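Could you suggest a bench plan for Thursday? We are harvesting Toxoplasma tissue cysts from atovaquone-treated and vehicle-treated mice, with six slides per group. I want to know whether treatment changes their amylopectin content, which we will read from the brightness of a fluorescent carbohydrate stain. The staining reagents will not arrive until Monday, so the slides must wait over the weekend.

1. On Thursday, cover the deposited cysts with 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes.
2. Refrigerate all twelve slides in PBS at 4 °C.
3. On Monday, run both groups through periodic acid–Schiff staining together.

Cold methanol may look like the safer way to preserve carbohydrate, but this starch-like reserve does not dissolve in buffer. Using methanol at −20 °C for fixation and holding leaves a fainter signal, although relative patterns persist. If only one group received it, you could mistake the handling difference for a drug effect.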